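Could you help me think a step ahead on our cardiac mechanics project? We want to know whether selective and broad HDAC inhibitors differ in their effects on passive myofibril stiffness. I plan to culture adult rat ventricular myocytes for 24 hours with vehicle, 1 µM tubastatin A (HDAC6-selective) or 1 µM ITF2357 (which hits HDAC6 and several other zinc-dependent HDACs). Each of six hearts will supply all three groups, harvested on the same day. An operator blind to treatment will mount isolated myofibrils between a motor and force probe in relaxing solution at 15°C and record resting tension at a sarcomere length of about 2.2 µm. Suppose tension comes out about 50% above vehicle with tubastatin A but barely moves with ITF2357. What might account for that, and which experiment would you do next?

Both compounds should inhibit HDAC6 at 1 µM, so HDAC6 inhibition alone would predict stiffening with both. Resting tension in isolated myofibrils at 2.2 µm mainly reflects titin, since microtubules and matrix are largely removed. Over 24 hours, altered acetylation or phosphorylation is more plausible than substantial isoform replacement. The discrepancy suggests that an additional ITF2357 target, probably a class I HDAC, changes titin mechanics in the opposite direction or is needed for the stiffening response.

One alternative is that ITF2357 fails to engage HDAC6 in culture. A nearly absent response would require a large loss of effective exposure for a cell-permeable inhibitor with nanomolar potency, so this is unlikely. Another is that tubastatin A acts through a different target, such as HDAC10. That target would have to explain most of the 50% rise while being spared by ITF2357, which is possible but less likely given the broad inhibitor's coverage.

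The likeliest reading is that HDAC6 inhibition stiffens myofibrils and inhibition of other HDACs counteracts it. The next experiment is co-treatment in the same split-heart design, comparing vehicle, tubastatin A, ITF2357 and both together, plus a class I inhibitor such as entinostat with and without tubastatin A. Acetyl-tubulin and acetyl-histone blots from whole cells would confirm target engagement. If ITF2357 suppresses the stiffening while tubulin stays hyperacetylated, an opposing action is supported, and suppression by entinostat would implicate class I enzymes. If the combination stays stiff, HDAC6 knockdown or an unrelated selective inhibitor should follow to test tubastatin A's specificity.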